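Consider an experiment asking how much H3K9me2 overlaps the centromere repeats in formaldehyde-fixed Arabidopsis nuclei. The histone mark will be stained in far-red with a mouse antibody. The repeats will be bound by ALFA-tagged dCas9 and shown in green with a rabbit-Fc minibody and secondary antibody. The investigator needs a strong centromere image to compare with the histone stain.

In such nuclei, minibody signal relative to fluorescent tracrRNA increases almost in step with tag number from three to twelve. The intuitive design, a few well-spaced tags, therefore falls short. Three tags are not measurably better than one, and GGGGS linkers do not measurably improve six at the N-terminus.

The preferred protein has six tags at each end. It yields about twice the relative signal of three at each end and five times that of a single tag. Its linkers should stay, as the effect of removing them is undetermined. Twelve at each end looks weaker, but this is a qualitative observation without a settled explanation, so the true ceiling may lie higher than twelve in total.

After binding, post-fixation and blocking, apply minibody at 1:500 and anti-rabbit Alexa 488 at 1:100, each for one hour at 37°C. Compare equimolar, gel-checked 3+3 and 6+6 at equal exposure, including Atto550 tracrRNA and a no-guide control. Read each channel separately, since declining red raises the ratio. Choose 6+6 for co-imaging when green roughly doubles and neither red nor background shifts.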